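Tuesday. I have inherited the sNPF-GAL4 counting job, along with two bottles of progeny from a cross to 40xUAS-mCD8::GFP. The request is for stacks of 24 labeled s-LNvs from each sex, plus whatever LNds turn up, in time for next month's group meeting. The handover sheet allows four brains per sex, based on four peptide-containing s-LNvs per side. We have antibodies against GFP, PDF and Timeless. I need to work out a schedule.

Before anything else, I must replace the sheet's four per side with a rate for this driver, reporter and sex. sNPF-GAL4 seldom shows up in these clock cells, even with stained 40xUAS. My working guess is no s-LNvs or LNds in females and less than half a cell of each per male hemisphere. That guess has little data behind it, including the apparent sex difference, so the first batch becomes a pilot.

I'll fix each sex at about ZT20, pick out the cells by Timeless and PDF, and open the GFP channel last. If the mushroom bodies are green, I can trust the preparation.

The brain count is then k/(2rf), for k wanted cells, r positives per hemisphere and a countable fraction f. If males give r = 0.3 and f = 0.8, my 24 cells need 50 brains.

For females, I'll propose another driver or an upper bound. Should twelve brains all be negative, 1 − 0.05^(1/12) limits labeling to about 22% of brains at 95% confidence. I'll log animals, hemispheres, identified cells and positives.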